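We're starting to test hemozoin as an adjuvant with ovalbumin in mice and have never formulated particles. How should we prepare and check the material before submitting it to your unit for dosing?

I'd prepare a sterile, sonicated hemozoin stock and mix it with ovalbumin on the day of dosing. Use synthetic pigment from a single lot and endotoxin-free ovalbumin, since ordinary grades often contain enough LPS to act as an adjuvant themselves.

Suspend the pigment at about 5 mg/ml in endotoxin-free water and bath sonicate for 10 to 15 minutes, keeping it cool. Work aseptically, because a sterilizing filter would remove the particles. Store it at 4 °C, as freezing encourages clumping. A reasonable subcutaneous pilot is 50, 200 and 500 µg of pigment with 10 µg of ovalbumin in 100 µl of saline, subject to your approved protocol. Pellet the pigment, resuspend and sonicate it in saline, then add the ovalbumin and rotate for 30 to 60 minutes. Include ovalbumin alone and ovalbumin with alum as controls.

For each lot, confirm the infrared bands near 1660 and 1210 cm⁻¹, or get the supplier's data, and culture an aliquot for sterility. Ask for a scanning electron micrograph too, since infrared doesn't show crystal size, which varies with synthesis and may change activity at a given weight. Test endotoxin with a spike recovery control, because the pigment can interfere, aiming below about 0.1 EU per dose. Check the final mixture under a microscope for large clumps, and by light scattering if available. Spin down a sample and run the supernatant on a gel beside the input ovalbumin to estimate how much has bound.

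The most useful rehearsal is a mock dosing through the intended syringe and needle, usually 25 to 27 gauge. Dissolve the first, middle and last doses in 20 mM NaOH with 2% SDS and compare absorbance at 400 nm, aiming for agreement within 10 to 15%. If they drift or the needle blocks, sonicate the pigment longer or dilute it, and load one syringe per mouse.

Submit one vial per group with about 30% extra, labeled with contents, lot and preparation time. Attach your test results, protocol number, route, dose volume and instructions to resuspend immediately before each injection.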